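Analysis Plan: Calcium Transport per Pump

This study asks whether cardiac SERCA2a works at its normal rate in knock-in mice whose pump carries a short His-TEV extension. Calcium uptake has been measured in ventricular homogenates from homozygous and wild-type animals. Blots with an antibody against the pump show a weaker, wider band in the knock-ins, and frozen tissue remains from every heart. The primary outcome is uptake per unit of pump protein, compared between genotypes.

Pump abundance will be measured after tag removal. Small tags can smear bands and understate abundance, which here would inflate the knock-in's activity per pump.

Each heart, of either genotype, will supply TEV-treated and mock-treated lysate, prepared without SDS, heat or cysteine-alkylating inhibitors. Cleavage will be accepted when the pump loses its tag signal and forms one band near wild type. All four conditions will be blotted together, and wild-type signal must be unaffected by TEV. Each animal's uptake will then be divided by its loading-normalized, TEV-treated signal. Mock lanes will serve only to reveal detection bias.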